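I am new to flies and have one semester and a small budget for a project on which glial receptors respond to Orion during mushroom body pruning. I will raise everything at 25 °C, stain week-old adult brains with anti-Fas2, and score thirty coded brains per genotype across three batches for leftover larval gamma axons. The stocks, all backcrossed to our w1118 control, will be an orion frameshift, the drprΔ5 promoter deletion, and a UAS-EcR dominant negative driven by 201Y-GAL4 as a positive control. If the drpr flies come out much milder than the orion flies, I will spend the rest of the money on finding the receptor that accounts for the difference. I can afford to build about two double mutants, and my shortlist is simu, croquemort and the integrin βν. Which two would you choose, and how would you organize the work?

Your choice of doubles depends on what a mild drpr phenotype would mean, and drprΔ5 may not be able to tell you. A promoter deletion leaves most of the coding sequence in place, so an alternative start site could still supply some Draper, perhaps only in certain glia or at certain stages. I can't say whether that happens during pruning, but a little receptor might clear most axons by a week of adulthood. You would then see exactly the gap you are looking for and spend your budget chasing a receptor that need not exist. Backcrossing and blind scoring would not expose this, and a deletion that also disturbs a neighbouring gene could confuse matters further.

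The rest looks sound. Fas2 also labels the adult alpha and beta lobes, which can hide leftover gamma axons running alongside them, but your EcR dominant negative will teach you what unpruned axons look like, and any masking applies to both mutants. Week-old brains will miss a temporary delay, which is acceptable because you are asking about lasting defects. Thirty coded brains across three batches should reveal a large difference.

Among your candidates, βν appeals most because an integrin could provide an engulfment route parallel to Draper. Simu comes next as a surface recognition protein, although it may feed into Draper itself. Croquemort seems likelier to affect digestion of debris after uptake. This ranking is tentative, and a stronger double mutant would not by itself prove that a receptor responds to Orion.

Order a drpr allele that disrupts coding sequence shared by all isoforms, such as a CRISPR frameshift, cross it into your w1118 background, and score it beside drprΔ5, orion and your controls before building anything. If it resembles orion, drop the doubles, since Draper could account for the whole defect. If it is still much milder, combine that allele with βν and with simu.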